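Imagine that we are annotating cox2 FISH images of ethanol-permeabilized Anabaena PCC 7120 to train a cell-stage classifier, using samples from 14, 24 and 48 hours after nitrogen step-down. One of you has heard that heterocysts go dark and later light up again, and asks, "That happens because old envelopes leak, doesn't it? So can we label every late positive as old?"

Label stages from chlorophyll loss and envelope thickness, with the FISH channel hidden. Signal does persist until about 20 hours, vanish at 24 and return at 48, including in mature-looking cells. The growing envelope probably blocks the probes. The return is harder to explain: aging envelopes might leak, or perhaps those cells are younger, with thick walls still unsealed. Brightness therefore cannot certify age. Nor should you annotate blanks as nonexpressing without checking access with a ribosomal probe. We will keep the 48-hour images and label pigment-poor, thick-walled cells as morphologically mature.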